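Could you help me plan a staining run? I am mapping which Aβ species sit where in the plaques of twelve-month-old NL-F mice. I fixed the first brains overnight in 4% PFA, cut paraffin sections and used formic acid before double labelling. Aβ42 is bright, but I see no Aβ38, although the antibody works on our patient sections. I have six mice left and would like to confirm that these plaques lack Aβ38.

Aβ38 in NL-F plaques can be undetectable after PFA and formic acid, yet visible after Bouin's fixation. Neither bright Aβ42 nor your patient control excludes this, because both tolerate the treatment.

Put your remaining brains in Bouin's, keeping one hemisphere from three mice in PFA. Mix saturated aqueous picric acid (explosive if it dries), 37% formaldehyde and glacial acetic acid at 15:5:1. Davidson's is untested in your line. Perfuse with PBS and immerse immediately for one day, in about twenty volumes at room temperature.

Run 70%, 80% and 90% ethanol, three absolute ethanols and three xylenes, an hour apiece. Embed, cut at 6 µm, dewax and use 98% formic acid for four minutes. Repeat your double label, add an N-terminal stain, and check cores with thioflavin S on neighbouring sections without acid.

The evidence is qualitative, so judge from your own pairs, imaged identically. If Aβ38 appears only with Bouin's, map it there. For now, report its absence as possibly artefactual.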